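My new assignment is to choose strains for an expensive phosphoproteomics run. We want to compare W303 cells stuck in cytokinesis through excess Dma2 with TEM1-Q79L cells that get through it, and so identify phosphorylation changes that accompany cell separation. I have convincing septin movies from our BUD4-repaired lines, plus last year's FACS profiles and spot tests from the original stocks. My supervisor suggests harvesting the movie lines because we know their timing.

The comparison only works if the harvested cells really separate, and my evidence for separation comes from another genotype. The original stocks make truncated Bud4. Under excess Dma2, hyperactive Tem1 gets septins off the neck and supports growth with either allele, but the 1C population returns only with the truncation. I could end up comparing two unseparated populations and labelling one of them divided.

Before booking the instrument, I will assemble wild type, DMA2 overexpressor, TEM1-Q79L and the double under both BUD4 alleles, with identical septin and myosin tags. All eight get spot tests and FACS, with galactose added 30 minutes before G1 release and sampling into the second cycle. I will film the repaired four, plus the truncated overexpressor and double, every two minutes. Septin loss counts even without splitting, and constriction gets its own column.

Then I will harvest a pair sharing one allele, in which the overexpressor accumulates 4C and the double regains 1C. I expect that to be the truncated pair. Since the mechanism is unknown, our conclusions must name the allele.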